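**Before starting a bath treatment**

An immersion challenge is meant to sicken enough unvaccinated fish to reveal a vaccine's protection. In young kingfish, brief Photobacterium baths do so unreliably, even at high doses, unless the tail is first nicked under anaesthesia. The bacterium probably crosses unbroken skin poorly.

Whole-embryo RNA staining is used to date when genes switch on. In the dense mouse jaw it can miss early expression that frozen sections reveal, possibly because probes penetrate badly. In both methods, exposing the interior achieves what adding more agent does not.

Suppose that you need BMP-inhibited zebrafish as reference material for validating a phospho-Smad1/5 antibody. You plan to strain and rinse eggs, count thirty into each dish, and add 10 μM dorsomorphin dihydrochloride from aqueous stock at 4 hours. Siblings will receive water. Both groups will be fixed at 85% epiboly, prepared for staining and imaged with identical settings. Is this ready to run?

The plan relies on a substance finding its own way through an outer layer. Where passage is poor, the tissue inside behaves almost as if untreated. Here the drug faces the chorion as the bacterium faces skin and the probe faces dense tissue. Signalling could persist, and you might reject a good antibody because its staining fails to fade.

This salt reportedly dorsalizes intact embryos much less than dechorionated ones. The observation is unquantified, and limited access is only the probable explanation. No tissue needs cutting here, because the covering comes off whole. Amend the plan as follows.

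1. Coat dishes thinly with 1% agarose in E3.
2. At 3 hours, treat both groups with 0.5 mg/mL pronase until the first chorions collapse.
3. Wash three times, keeping embryos submerged.
4. At 4 hours, transfer chorion-free embryos into 10 μM drug or control medium.
5. Confirm elongation in spare treated siblings at early somite stages before judging the antibody.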